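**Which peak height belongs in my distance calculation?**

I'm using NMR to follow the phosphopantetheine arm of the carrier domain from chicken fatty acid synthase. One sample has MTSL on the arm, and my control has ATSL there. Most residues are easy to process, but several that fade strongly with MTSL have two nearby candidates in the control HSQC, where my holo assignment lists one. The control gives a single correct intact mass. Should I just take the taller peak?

Take neither, and replace the control. ATSL resembles MTSL, but its different head group can make a swinging arm settle into two long-lived states. These weigh the same and give separate NMR signals. Surface docking is the likely explanation, although it is unproven and the evidence is narrow.

With comparable populations, using either peak inflates your intensity ratio around twofold and lengthens the apparent distance. Adding the peaks together still leaves you with a control whose arm behaves differently. Nor would a blank ZZ-exchange experiment clear it, since exchange slower than about half a second can escape detection.

Complete your MTSL measurements, including amide proton R₂, and then quench the radical in that very sample. Use ascorbic acid at fivefold excess from a 200 mM stock, for two hours at 25 °C. Keep DTT and TCEP out, because they cleave the disulfide linkage. After checking the pH and seeing the bleached signals return to a steady height, repeat the acquisitions.

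Look for one peak per amide, close to its holo position. Then calculate Γ₂ as the paramagnetic rate minus the reduced rate.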